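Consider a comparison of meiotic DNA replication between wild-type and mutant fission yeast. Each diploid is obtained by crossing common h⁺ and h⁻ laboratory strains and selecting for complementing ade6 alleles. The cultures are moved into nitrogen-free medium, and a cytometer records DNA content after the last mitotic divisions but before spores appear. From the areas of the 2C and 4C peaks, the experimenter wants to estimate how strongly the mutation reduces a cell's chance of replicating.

The telling detail is that selection acts at ade6, while meiosis depends on mat1. Adenine prototrophy maintains diploidy without ensuring that each cell expresses both mating types.

Let f be the fraction of unmated single cells expressing both types, and let p be their probability of having replicated. The others should remain at 2C. If mated cells and clumps make up a fraction c of all events and fall at 4C or above, the observed high-DNA fraction is approximately

H = c + (1 − c)fp.

We want p, but one histogram cannot separate three unknowns. Halving f has exactly the same effect as halving p, and raising c can hide a real defect. Dividing by wild type does not solve this, because f and c may differ between cultures. The experiment must bring f near one and c near zero.

1. Stabilize mating type by building prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch.
2. Make selection demand both alleles by linking natMX to one and hphMX to the other. Introduce the mutation into both parents with a third marker.
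3. Mate on malt extract agar, and streak onto yeast extract agar with both antibiotics a day later.
4. Avoid premature meiosis by using fresh colonies. Grow them overnight from OD600 0.025 to 0.3–0.5 in minimal sporulation liquid containing nitrogen but no amino acids. Wash three times without nitrogen and resuspend at 0.5.
5. Check f with differently colored map3 and mam1 promoter reporters. Starved cells should activate both and lie largely along the diagonal.
6. Reduce c by gating out clumps, and confirm that wild type sporulates within 24 hours without mating.

Now H approximates p, with mei3Δ marking arrest and mei4Δ marking replication without spores. Microscopy must still establish that the replication is meiotic, and timing may still vary among cells. Because steps 1 and 2 change both switching and selection, switching remains an inferred explanation for the original mixture.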